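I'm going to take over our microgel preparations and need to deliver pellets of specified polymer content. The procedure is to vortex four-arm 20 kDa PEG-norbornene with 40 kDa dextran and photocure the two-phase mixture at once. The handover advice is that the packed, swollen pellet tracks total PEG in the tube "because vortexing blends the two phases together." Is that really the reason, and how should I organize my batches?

That explanation is only a possibility. Mixing may partly homogenize the phases, but this hasn't been demonstrated. Gel might instead form at the interface or in the dextran-rich phase, governed by cross-linker supply, so I'll recalibrate if I ever change the cross-linker or its ratio.

The practical advice stands. After an immediate cure, pellet polymer content increases linearly with overall PEG. Reading the PEG-rich end of a tie-line would mislead me, as one endpoint can give quite different pellets and separate endpoints similar ones.

I therefore need a calibration against overall PEG. I'll spread batches from 2.2 to 5.3 wt%, keeping them two-phase with dextran at about 22–39%. They all get PBS, 5 mM LAP and dithiol peptide at 0.75 thiol per norbornene.

Each tube gets 1–2 minutes at top vortex speed, extended to about 15 if I use powder to reach 39% dextran. It then goes directly under 365 nm light at 50 mW/cm² for 180 seconds. I must keep that gap brief and equal. For 3.5% PEG with 31% dextran, 20 minutes makes little difference, whereas 35 adds about half to the content and an hour may cost me nearly the whole pellet.

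After washing and an overnight swell in deionized water, I'll spin everything at 20,000 rcf for an hour, rest the pellets overnight and pour off the liquid. Thermogravimetric loss at about 350–425 °C, divided by wet mass, gives my content. With interstitial water counted, I expect around 1–2 wt%, and twice the PEG should give about 1.5 times the content.

None of this requires settling the mechanism. I'll fit the straight line, read off the overall PEG for each requested content, and write the fixed curing delay into the protocol.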